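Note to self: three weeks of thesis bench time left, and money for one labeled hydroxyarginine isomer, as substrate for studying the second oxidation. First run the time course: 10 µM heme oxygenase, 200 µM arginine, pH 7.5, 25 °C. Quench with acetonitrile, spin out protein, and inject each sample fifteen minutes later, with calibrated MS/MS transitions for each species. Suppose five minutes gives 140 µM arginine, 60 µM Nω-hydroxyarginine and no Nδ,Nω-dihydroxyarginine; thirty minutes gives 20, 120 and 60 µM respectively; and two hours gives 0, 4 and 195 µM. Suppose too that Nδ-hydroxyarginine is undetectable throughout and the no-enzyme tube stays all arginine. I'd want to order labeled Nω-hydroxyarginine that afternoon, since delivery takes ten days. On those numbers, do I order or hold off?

An intermediate that piles up can be a dead end, while the real one is consumed too quickly to see. So the absence of Nδ-hydroxyarginine cannot choose your isomer, and what matters is where the Nω compound goes. Between thirty minutes and two hours, the dihydroxy product rises by 135 µM. Only 20 µM arginine was left to supply it by any route, so at least 115 µM must have come from elsewhere, and Nω-hydroxyarginine falls by 116 µM. A dead end would not behave that way.

Could the enzyme accept only an intermediate it has just made and never released? Then material from a bottle might be useless. But 10 µM enzyme cannot hold 120 µM intermediate in its active sites. Most of those molecules left, sat in the buffer and bound again to be oxidized, which is just what your purchased substrate would have to do.

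Next, each molecule spends fifteen minutes in aqueous acetonitrile with air and perhaps some released heme, where a hydroxyguanidine could oxidize or decompose. Yet your totals are 200, 200 and 199 µM, leaving no appreciable pool of Nδ compound to have vanished in the vial. Rearrangement to the Nω isomer would preserve the total, but it would mean moving oxygen between nitrogens, completely and under mild conditions, which is chemically implausible. Nor does oxidation in the vial readily explain the second product, since the five-minute sample has the same wait with 60 µM intermediate and makes none. A slightly slow quench would shift the effective times without changing the order of events.

The two monohydroxy isomers do share a mass, so misassignment deserves a thought. However, you have calibrated transitions for each, and abundant Nδ compound would have registered in its own channel. The unchanged no-enzyme tube also excludes spontaneous oxidation of the starting arginine.

A minor route through a fleeting Nδ intermediate remains possible, but it would not change which substrate you should buy, and delivery already takes about half your remaining time. On those numbers I am highly confident in the choice. Order the labeled Nω-hydroxyarginine that afternoon.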